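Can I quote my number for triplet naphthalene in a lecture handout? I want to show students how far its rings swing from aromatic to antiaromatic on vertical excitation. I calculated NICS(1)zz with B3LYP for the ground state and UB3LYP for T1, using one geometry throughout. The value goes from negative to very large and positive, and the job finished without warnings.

The reversal is real, but its size is probably inflated. Expect UB3LYP to exceed full π-space CASSCF by about 10–30 ppm for small acene triplets, with naphthalene toward the top of that range, even without appreciable spin contamination. Your rings remain antiaromatic, although the same error could mislabel a nonaromatic ring elsewhere. Naphthalene needs only ten electrons in ten π orbitals, so run state-optimized CASSCF-GIAO for both states and quote those values. Failing that, show a triplet UHF-GIAO value at the same geometry and basis alongside yours, explaining that UHF usually undershoots.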